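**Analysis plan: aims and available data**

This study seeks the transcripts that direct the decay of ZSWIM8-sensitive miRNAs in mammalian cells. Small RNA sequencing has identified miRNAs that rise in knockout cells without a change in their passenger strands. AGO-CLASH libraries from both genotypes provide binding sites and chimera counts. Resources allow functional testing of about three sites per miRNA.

Chimeras will establish binding only, because abundant ones mostly represent ordinary targets. Eligible UTR or noncoding sites must have a perfect seed match, no subsequent mismatch run exceeding seven, and at least six contiguous pairs within the miRNA's terminal 13 nucleotides. Both paired segments must score positively in vertebrate phyloP.

Since 3′ pairing usually drives degradation, we will prioritize the most negative hybridization energies, calculated for the miRNA's 3′ region alone. Experience elsewhere is mixed, so we will check the ranks of known triggers and verify candidates by endogenous site deletion.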